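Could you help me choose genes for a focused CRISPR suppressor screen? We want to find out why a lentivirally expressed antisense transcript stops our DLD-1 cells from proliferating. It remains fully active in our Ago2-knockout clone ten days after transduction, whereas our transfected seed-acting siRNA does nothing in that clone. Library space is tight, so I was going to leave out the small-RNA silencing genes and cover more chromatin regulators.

Leave those genes in for now. Expressed shRNAs can remain active in Ago2 knockouts that resist transfected siRNAs. Reports vary between labs, so test your clone.

Transduce parental and knockout cells with two known seed-acting shRNAs and a scrambled control, matching your transcript's backbone, selection and ten-day timing. Verify expression and normalize to scrambled within each line.

If both shRNAs lose activity in the knockout while your transcript retains it, you have grounds to trim the library. If they stay active, RNA interference is still a candidate, though unproven.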